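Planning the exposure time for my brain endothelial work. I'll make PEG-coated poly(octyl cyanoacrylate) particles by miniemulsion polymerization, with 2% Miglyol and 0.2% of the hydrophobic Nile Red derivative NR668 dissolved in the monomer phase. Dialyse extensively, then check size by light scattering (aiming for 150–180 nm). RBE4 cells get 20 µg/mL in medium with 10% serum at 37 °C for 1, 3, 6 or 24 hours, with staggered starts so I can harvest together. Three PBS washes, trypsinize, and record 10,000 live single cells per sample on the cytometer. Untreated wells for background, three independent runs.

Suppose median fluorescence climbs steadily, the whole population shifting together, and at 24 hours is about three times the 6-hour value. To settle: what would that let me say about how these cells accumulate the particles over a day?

The cytometer measures dye, so could NR668 be leaving the particles and staining cells on its own? That would require it to escape an oily, slowly degrading matrix in quantity. Ordinary Nile Red transfers readily to serum and membranes, but NR668 is much more hydrophobic and should stay in the core, so leakage is unlikely to explain this rise. The whole population shifting means accumulation is general across the cells. A threefold gain over four times the exposure is somewhat less than proportional. I could say that RBE4 cells keep accumulating particles throughout the day, with no plateau evident, and that 24 hours gives roughly three times the 6-hour load.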